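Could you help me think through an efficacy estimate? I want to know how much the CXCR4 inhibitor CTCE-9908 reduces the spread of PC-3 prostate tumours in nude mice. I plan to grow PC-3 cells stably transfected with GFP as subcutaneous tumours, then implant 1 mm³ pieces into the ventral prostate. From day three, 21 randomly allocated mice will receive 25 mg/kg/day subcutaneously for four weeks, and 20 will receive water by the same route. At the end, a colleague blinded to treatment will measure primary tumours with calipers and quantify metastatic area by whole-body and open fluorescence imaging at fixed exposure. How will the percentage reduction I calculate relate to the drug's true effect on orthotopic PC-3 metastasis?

If this experiment gave a misleading percentage despite randomisation, blinding and a vehicle control, the fault would have to lie in something both groups share, such as the cell line or the conversion of tumour burden into fluorescent area.

Working back to the cells, GFP transfection and selection could have produced a line with unusual CXCR4 expression. Both groups would carry it, so the controls would reveal nothing. To change the answer, however, the line would need a substantial, lasting change in its dependence on CXCR4. GFP has no particular connection to that pathway, and receptor expression also responds to the tumour environment. Clonal drift is possible, especially from a single clone, but nothing here suggests it. Comparing surface CXCR4 with parental cells would be reassuring without being a prerequisite.

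Working back from the images, tissue hides deep deposits, tiny ones fall below detection, and projected area does not equal volume. Open imaging recovers much of the hidden signal, while fixed exposure and a common threshold make proportional losses largely cancel between groups. A false benefit would require the drug to dim GFP or move deposits out of view, and neither is expected of a CXCR4 antagonist. Geometry affects the scale more modestly. Halving the number of similar deposits halves their area, whereas halving each deposit's volume reduces area by roughly 37%.

The calculated reduction, 100 × (1 − treated mean area/control mean area), should therefore be a reasonable estimate of the drug's true effect on detectable metastatic burden under this regimen, with no reason to expect a large systematic error. Variation between mice will probably dominate the uncertainty. It should be reported as a reduction in metastatic area at four weeks, combining effects on seeding and outgrowth, with the caliper measurements showing whether smaller primary tumours might have contributed.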